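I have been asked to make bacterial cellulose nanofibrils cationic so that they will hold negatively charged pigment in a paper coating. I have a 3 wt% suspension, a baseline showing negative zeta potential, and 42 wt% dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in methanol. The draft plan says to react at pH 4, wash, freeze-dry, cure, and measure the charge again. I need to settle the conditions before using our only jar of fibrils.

I should run this at pH 8 for a full day. The draft puts washing ahead of the oven, so at pH 4 I could pour nearly all the silane into the waste bottle. Mild alkalinity probably gets it condensed while it is still with the fibrils.

For one dry gram, I will give 33 g suspension half an hour of stirring in 133 mL methanol. Separately, I will stir 83 mL silane stock in 333 mL water for two hours at pH 8. After combining them and rechecking the pH, I will stir for 24 hours at room temperature, centrifuge, wash with water, freeze-dry, and try a one-hour cure at 110 °C.

I cannot assume this carries over to bacterial cellulose, so I want a positive zeta potential after an ethanol wash before committing the jar. That would show retention, though not grafting. I also expect some lumps around 10 µm and poor redispersion. Both could spoil a smooth coating, so I will book the electron microscope.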